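Fluorescence lifetime imaging is meant to reveal protein interactions, which make a green protein tag's glow decay sooner. The inhibitor dynasore, however, has a brief glow of its own in the same channel and can survive rinsing. Treated cells can therefore appear to contain interacting proteins when they don't.

Drug screens against parasites inside macrophages use a red fluorescent reporter to count survivors. Certain flavonols add red light despite washing and blank subtraction, probably because the cells hold on to fluorescent compound. Too many parasites then seem to have lived.

In both assays, an unwanted signal outlasts the cleanup and is recorded under the target's name.

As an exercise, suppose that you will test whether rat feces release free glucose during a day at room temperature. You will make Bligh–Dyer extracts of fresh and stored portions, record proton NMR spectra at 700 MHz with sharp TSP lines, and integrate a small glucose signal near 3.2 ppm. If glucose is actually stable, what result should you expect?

The solution starts from the plan's reliance on a cleanup to leave only the target in the measured band. Whatever else remains there adds to the reading. Extraction matches the washing, the window matches the colour channel, and the interfering signal probably comes from macromolecules. Both portions may thus read above their extracts' true content. Should storage alter the residue, stable glucose would seem to change, in a direction we can't predict.

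Equal integrals are therefore not assured, because Bligh–Dyer extracts can hold variable, broad background across 1–5 ppm while their lines stay sharp. There is no offending drug to replace here, but the background can be filtered out. Rinse 3 kDa ultrafilters ten times, and spin fecal water from both portions at 14,000 × g for 30 minutes at 4 °C. Compare glucose only after confirming that the overlaid baselines coincide.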